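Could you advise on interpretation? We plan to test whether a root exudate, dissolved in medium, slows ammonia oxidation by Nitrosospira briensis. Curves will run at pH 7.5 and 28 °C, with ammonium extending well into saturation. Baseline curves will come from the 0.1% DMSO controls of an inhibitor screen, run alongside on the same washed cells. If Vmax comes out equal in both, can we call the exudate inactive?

Most people would ask whether your curves reach a plateau, but your ammonium range takes care of that. My concern is that your baseline cells receive a treatment of their own. When a reference is already pushed in the direction you are testing, the gap narrows and a real effect can vanish.

Malaria researchers meet this when they deplete a transport protein by withdrawing a drug. Engineered parasites kept on the drug can grow well yet already transport poorly, possibly because expression is incompletely restored, so the protein looks unimportant.

If DMSO slows your reference cells, equal plateaus could mean that solvent and exudate inhibit equally, and you would discard an active material.

For unknown reasons, 0.1% DMSO can lower both apparent Km and Vmax by roughly 10% to a third without affecting growth, apparently more in Nitrosospira multiformis than in Nitrosomonas europaea. Results differ between labs, and for your species this is only a suspicion. Split about four independent washed cultures among plain medium, 0.1% DMSO and exudate, and fit each full curve separately. Judge the exudate against plain medium, and reuse screen controls only if the 95% intervals for both DMSO-to-plain parameter ratios fall within your tolerance.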